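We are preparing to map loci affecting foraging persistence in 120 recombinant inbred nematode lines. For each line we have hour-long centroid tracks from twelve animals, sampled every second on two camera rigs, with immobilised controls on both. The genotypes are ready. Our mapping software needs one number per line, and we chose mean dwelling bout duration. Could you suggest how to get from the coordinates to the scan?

Secure the phenotype first. If you segment with Gaussian emissions, isolated bad frames can split bouts despite log scaling, and you could end up mapping how easily each line is tracked.

Fit a hidden Markov model whose emissions are Student's t with five degrees of freedom. Pool the covariance across states and lock the switching probability at Δt/τ, initially with τ = 86,400 s. Together these keep a stray frame from ending a bout.

Feed it asinh(speed/noise) and asinh(acceleration/noise), estimating noise from your controls. Their correlation helps recognise dwelling. Instead of turning angle, which degrades at low speed, model a binary reversal, v₁·v₂ < 0. On reversal frames, calculate acceleration from the velocities' sum rather than their difference.

Split a one-state fit into slower and faster copies, iterate forward-backward with weighted moments to convergence, and then run one unconstrained pass. Confirm that shuffling time nearly abolishes switching.

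Derive line means under common state definitions. Repeat the scan at several τ values, since durations can change severalfold. For any peak, inspect individual fits to see whether the locus instead changes movement within a state.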